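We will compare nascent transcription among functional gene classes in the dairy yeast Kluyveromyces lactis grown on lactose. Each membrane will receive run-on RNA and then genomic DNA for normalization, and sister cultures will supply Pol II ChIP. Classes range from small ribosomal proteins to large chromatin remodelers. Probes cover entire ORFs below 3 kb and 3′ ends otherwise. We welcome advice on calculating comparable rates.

Review: Most readers will query differences in probe efficiency, which the genomic DNA hybridization already covers.

Less obviously, sorting by function also sorts by size. Whenever groups differ in something that contributes to the readout, that contribution gets credited to the property under study. Macrophages, for example, can engulf more of a mutant bacterium than of its parent, and the extra load probably disguises a weaker response per bacterium.

Here the hidden contributor may be ORF length. On budding yeast arrays, normalized run-on signal declines with length more steeply than ChIP signal. If your system behaves likewise, the ribosomal genes' advantage over the remodelers will be exaggerated.

That evidence comes from one platform, so please check yours. Standardize the log2 values of both assays over shared genes, and fit lowess curves against length, starting at a 20% span. Fit each probe design separately, since merely leveling the boundary leaves the slopes intact. If the assays' curves agree, no correction is needed. If run-on is steeper, treat the excess as an artifact and subtract the difference between the curves before comparing classes.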